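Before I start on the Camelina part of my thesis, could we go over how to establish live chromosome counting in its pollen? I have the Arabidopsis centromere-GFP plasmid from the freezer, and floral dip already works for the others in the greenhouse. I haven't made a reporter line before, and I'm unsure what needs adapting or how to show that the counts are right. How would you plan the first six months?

I'd try the Arabidopsis construct while building a Camelina version in parallel, and aim for validated counts in T1 plants by month six. The main difficulty is that Camelina sativa is hexaploid, usually with 2n = 40, so you must resolve 20 dots per spore. Plan on uninucleate microspores, because the vegetative nucleus of mature pollen loses CENH3 and the sperm nuclei are very compact.

In month one, sow staggered batches and sequence the plasmid. Assuming it carries CENH3, it has a good chance of working in such a close relative. Check the promoter, since 35S is poor in microspores, and the selection, since DsRed seed fluorescence or Basta works better than kanamycin. For the second version, put GFP on the N terminus of a Camelina CENH3 under its own promoter. Meanwhile, practise imaging on an Arabidopsis reporter, and use DAPI to match Camelina bud size to spore stage.

In months two and three, dip 10 to 20 plants per construct with your greenhouse's protocol. Harvest and select around month four, keeping 10 to 15 independent T1 plants, and screen their root tips for crisp dots with little background. With a WOX2 promoter, screen spores instead, as roots may be blank.

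In months five and six, image fresh microspores in sucrose solution, using a high-aperture objective and z-steps of about 0.2 to 0.3 µm. Start with late uninucleate spores, since younger Arabidopsis spores can lack WOX2-driven signal and carry a green autofluorescent dot that mimics a centromere. That may not hold in every lab or in Camelina, so find your own window by imaging reporter and nontransgenic bud series at identical settings. A single-insert T1 may label only half its spores, which is normal. Keep two or three fertile lines, and expect homozygotes after month six.

To validate, count about 100 spores per line blind, and compare with DAPI meiotic spreads from the same plants, which should show 20 bivalents. Repeat the spreads on wild type to check that the reporter isn't disturbing segregation. The scatter below 20 estimates your error from merged dots, and tells you whether single chromosome changes are detectable. If you consistently get 17 to 20, the reporter is still useful for ploidy, but use Airyscan or SIM, or fall back on spreads, for aneuploidy.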